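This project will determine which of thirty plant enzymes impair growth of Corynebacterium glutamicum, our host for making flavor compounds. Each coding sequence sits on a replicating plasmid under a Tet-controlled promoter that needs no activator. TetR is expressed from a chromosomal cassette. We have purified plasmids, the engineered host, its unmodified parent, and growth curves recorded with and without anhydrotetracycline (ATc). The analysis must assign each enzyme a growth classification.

**Rationale.** The growth curves alone cannot establish a negative. TetR may keep repressing partly in ATc, holding an enzyme below its inhibitory threshold even with extra inducer or weaker repressor expression. Every plasmid will therefore also be tested in the parent, which lacks TetR.

**Primary measurement.** One batch of parent cells will be electroporated with equal amounts of each construct, empty vector and a known inhibitor, alongside a no-DNA control. The same preparations will go into the TetR host without ATc, where normal yields will confirm DNA quality. We will plate dilutions under selection, repeat independently, and calculate:

Relative efficiency = construct colonies per µg ÷ empty-vector colonies per µg in the same host.

Values below about 0.01 in the parent will provisionally count as positive. A tenfold loss alone will not. We will adjust the boundary to replicate scatter and repeat borderline constructs.

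**Dose response.** Tenfold dilutions of TetR transformants will be spotted on 0 to 50 ng/mL ATc, using intermediate doses to rank potency. Liquid readings will come from the first hours, before cells with lost or rearranged plasmids can dominate.

**Classification.** A reproducible positive against empty vector in either assay will mean inhibitory, and parent-only positives will be flagged. An enzyme will be non-inhibitory at the expression achieved only if transformation and growth are normal in the parent and induction has no effect.

**Verification.** For negatives, we will sequence the promoter and insert from parent transformants. Important negatives will be tagged and compared with a known inhibitor by Western blot, since neither transcript nor the absence of TetR guarantees abundant protein.

**Limits.** The doses and cutoff derive from narrow experience in mycobacteria, so our controls must confirm that they suit this host. Failed transformation will not be interpreted as killing, because arrest looks the same.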